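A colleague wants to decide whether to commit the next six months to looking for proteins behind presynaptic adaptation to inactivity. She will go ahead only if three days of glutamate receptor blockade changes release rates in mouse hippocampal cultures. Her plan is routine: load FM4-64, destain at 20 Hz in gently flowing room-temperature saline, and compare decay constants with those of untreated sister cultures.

**Review:** Sluggish dye clearance could hide the difference on which this decision depends. Under such conditions, the scavenger Captisol accelerates FM4-64 destaining to the pace of readily cleared FM2-10. The evidence is descriptive and laboratories' results conflict, so she should verify it herself. She should interleave both dyes, each with and without 1 mM Captisol during washing and destaining, and compare fractional loss. If nothing differs, her plan stands. If Captisol closes the gap without shifting FM2-10, she should use it in all runs before deciding on the protein search.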